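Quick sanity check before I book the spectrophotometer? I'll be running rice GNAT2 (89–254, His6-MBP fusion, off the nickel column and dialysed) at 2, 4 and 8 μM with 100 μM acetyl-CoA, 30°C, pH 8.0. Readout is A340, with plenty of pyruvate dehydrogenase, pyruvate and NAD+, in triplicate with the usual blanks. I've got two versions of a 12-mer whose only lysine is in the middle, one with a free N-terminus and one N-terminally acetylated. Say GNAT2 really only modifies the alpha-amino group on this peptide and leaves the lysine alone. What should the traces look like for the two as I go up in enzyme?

Let's start with what we're measuring. Each acetyl transfer releases CoA, and pyruvate dehydrogenase converts it back to acetyl-CoA while making one NADH. This assay was worked out with purified histone acetyltransferases and peptides, and it relies on CoA release reflecting peptide acetylation and on the coupling step keeping up. It doesn't care which amine accepts the group, so an N-terminal acceptor suits it, provided we include the usual thiamine pyrophosphate and magnesium.

We do have micromolar amounts of a lysine-rich fusion, though, with only one purification step. Could self-acetylation or acetyl-CoA hydrolysis make the blocked peptide look active? One acetylation per protein at 8 μM would give about 0.05 absorbance units over 1 cm, whereas converting 100 μM peptide would give about 0.6. That background could matter if peptide turnover were very slow, but it also occurs without peptide, so a no-peptide blank at each enzyme concentration removes it.

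Could the coupling step cap the rate instead? GNAT2 would have to release CoA about as fast as the dehydrogenase can consume it, which is unlikely with a generous excess. We can confirm that by doubling the dehydrogenase at 8 μM GNAT2 and seeing the same slope.

So for the free N-terminus, we expect A340 to rise linearly, perhaps after a brief lag, with blank-corrected initial slopes of roughly 1:2:4 at 2, 4 and 8 μM. Because acetyl-CoA is regenerated, the traces bend as peptide runs out. More enzyme gets us there sooner, but the endpoint stays at about one NADH per peptide. The N-acetylated version should track its matching no-peptide blank at all three concentrations, so any raw drift may grow with enzyme, but the corrected traces stay essentially flat.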